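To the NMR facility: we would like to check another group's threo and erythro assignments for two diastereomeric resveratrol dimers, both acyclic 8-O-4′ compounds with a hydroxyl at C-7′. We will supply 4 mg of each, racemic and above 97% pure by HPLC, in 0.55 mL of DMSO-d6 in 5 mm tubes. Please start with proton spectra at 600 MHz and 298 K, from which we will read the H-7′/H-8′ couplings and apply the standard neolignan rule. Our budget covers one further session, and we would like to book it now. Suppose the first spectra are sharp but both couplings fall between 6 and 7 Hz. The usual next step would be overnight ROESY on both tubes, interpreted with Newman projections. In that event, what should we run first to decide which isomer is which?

The rule I would be applying gives threo a coupling of typically 7 to 9 Hz and erythro about 3 to 5 Hz. It works because a hydrogen bond from the benzylic hydroxyl to the ether oxygen favors conformers with the two protons anti in threo and gauche in erythro. With sharp lines and pure samples, I can't blame resolution or contamination for two values between 6 and 7 Hz, and being racemic is irrelevant. Hydroxyl coupling could complicate H-7′, but I can read the same vicinal coupling at H-8′.

The solvent is the stronger suspect. DMSO competes for that hydroxyl, so intermediate couplings would most likely reflect mixed rotamers in both isomers. Calling the slightly larger one threo would be unjustified.

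Would ROESY rescue this? It would sample the same mixtures, with cross peaks weighted heavily toward short distances, even in minor conformers. Newman projections could then rationalize either assignment, depending on the populations I chose. Carbon-proton couplings would add independent constraints, but they are harder to measure on 4 mg and would also be averaged. I would rather restore the conformational preference on which the rule depends, which means using a weakly competing solvent such as chloroform.

The obstacle is solubility, since resveratrol dimers carry several free phenols. A proton spectrum at 600 MHz typically needs only about 0.1 mg, but even that may not dissolve. Methanol would dissolve them while bringing back the competition. Methylating the phenols under mild conditions should solve the problem while leaving the alcohol and both stereocenters intact. Recovery from DMSO is tedious, so the material is best divided beforehand.

I would book the second session for ordinary proton spectra of both isomers in dry, acid-free CDCl3. Hold back 1 mg of each before making the DMSO samples, and test its chloroform solubility ahead of the session, converting both to their phenolic methyl ethers if either is inadequate. If the couplings separate clearly into the expected ranges, assign the larger to threo and the smaller to erythro. I am confident this is a better first experiment than ROESY, and moderately confident it will settle the assignment alone.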